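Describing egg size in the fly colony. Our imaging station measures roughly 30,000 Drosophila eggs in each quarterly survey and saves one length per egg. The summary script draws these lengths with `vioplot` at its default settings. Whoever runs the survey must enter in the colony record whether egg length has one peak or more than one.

1. Never enter "unimodal" from the script's figure alone. It can blend equal groups some 2.5 within-group SDs apart at our sample size, probably by oversmoothing.

2. Run `diptest::dip.test(len)`, because it does not depend on smoothing. A low p-value outweighs a single bulge. Keep full precision, as heavy rounding distorts the test.

3. Draw `DataVisualizations::MDplot(len)` beside a narrow-bin histogram. These can recover hidden peaks, but MDplot may exaggerate little ripples.

4. Superimpose a Gaussian using the median and IQR/1.349. Shoulders can suggest groups too close for the test.

5. Confirm features with quantiles, the range and D'Agostino's skewness test, because plots can understate skew or extend past real limits.

6. Apply the same functions to simulated single groups and pairs 2 to 3 SD apart, matching our egg count and repeating the test about 100 times each. Sensitivity depends on sample size, group balance and software.

7. Record the test and plotting function. For negative findings, enter "no evidence of multimodality" and the detectable separation, since closely spaced populations can share one peak.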